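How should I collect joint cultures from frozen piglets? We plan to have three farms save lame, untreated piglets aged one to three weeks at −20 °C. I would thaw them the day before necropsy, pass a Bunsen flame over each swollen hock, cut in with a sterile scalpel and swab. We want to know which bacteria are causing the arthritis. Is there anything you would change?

Best answer: You are cutting through thawed piglet skin that has only been flamed, and that leaves about two thirds of joint swabs growing mixed flora. Disinfect the skin with 70% alcohol first, flame for 2–4 seconds, then incise with your sterile blade and swab the synovial membrane. Mixed cultures are roughly half as common this way, although nearly a third will still be mixed. Even normal-looking joints often yield bacteria, so a positive plate alone doesn't establish arthritis. Name a cause only after weighing the purity and amount of growth against the lesions.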